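A neuroscientist imaging calcium through a mouse's cleared skull would naturally take a quick brightening at the start of running for neural activity. But calcium-insensitive fluorescent protein can brighten too, possibly because vessels narrow and less blood absorbs the light. Mice carrying that protein, running likewise, reveal the artefact.

A microbiologist estimating dipicolinic acid from the ultraviolet absorbance of boiled spore extract can be similarly misled. Other substances absorb there, so a mutant nearly lacking the acid can look normal. An unboiled portion of each preparation exposes them.

Both instruments report the target together with whatever else affects that wavelength.

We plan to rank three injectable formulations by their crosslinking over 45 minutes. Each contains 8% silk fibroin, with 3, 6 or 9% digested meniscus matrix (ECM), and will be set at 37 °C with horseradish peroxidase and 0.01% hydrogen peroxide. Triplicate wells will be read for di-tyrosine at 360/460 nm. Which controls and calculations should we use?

The mixture has a second optical contributor, and any change in it will be mistaken for a change in the target.

| Case | Target | Other contributor | Control |
|---|---|---|---|
| Brain | Calcium signal | Blood | Insensitive protein, with running |
| Spores | Dipicolinic acid | Other absorbers | Unboiled portion |
| Gel | New di-tyrosine | ECM's existing glow | ECM alone, with both reagents |

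The gel is closer to the brain, because the trigger also moves the background. Its direction has to be learned: ECM dims for about ten minutes after enzyme and peroxide are added, and more so with more peroxide. Starting baselines and no-peroxide controls overlook this, so gains may be understated and the ranking distorted.

**What to do**
- Run silk alone and each ECM concentration alone beside the blends, with identical doses, reading at least every five minutes.
- Zero silk and blends at the start. Zero ECM at its own minimum, and record the drop.
- Compare each blend with the sum of its components, which need not match it.
- Leave a ranking unresolved if adding the drops to the plateaus changes it.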